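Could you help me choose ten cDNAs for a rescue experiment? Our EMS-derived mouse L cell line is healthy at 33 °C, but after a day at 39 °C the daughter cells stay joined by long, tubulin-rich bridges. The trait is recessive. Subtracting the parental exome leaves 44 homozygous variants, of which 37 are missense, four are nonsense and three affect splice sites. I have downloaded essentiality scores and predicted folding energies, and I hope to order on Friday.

Let those bridges guide the order. Rank all 44 by involvement in abscission and neighboring steps of cytokinesis. Keep the seven nonsense and splice variants, because a cell with no protein at all can be fine until heat makes that protein necessary. Folding predictions miss this, and essentiality at 37 °C shouldn't count against any gene.

Buy the best functional matches first. Divide leftover slots between conserved missense changes in essential genes and damaging changes in any gene. At 39 °C, the right wild-type cDNA should restore separation and growth, while its mutant version should not.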